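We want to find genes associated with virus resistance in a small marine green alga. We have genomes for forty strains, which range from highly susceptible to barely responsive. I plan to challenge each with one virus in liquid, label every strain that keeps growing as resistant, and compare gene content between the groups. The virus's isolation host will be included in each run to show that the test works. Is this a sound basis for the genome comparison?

Sorting strains by survival in liquid is the usual approach, but it turns "no lysis detected at this dose with this readout" into "resistant". Your gene comparison would inherit any errors in those labels, so the plan needs one addition.

In Ostreococcus tauri with its type 2 viruses, weakly susceptible strains can be cleared in soft agarose yet show no lysis in liquid. A liquid-only screen can miss up to about half of the plate positives on such hosts. The cause is unknown, and the size and direction of any gap may differ in your alga. Your positive control cannot settle the matter, because the assays can agree on a highly susceptible isolation host while disagreeing elsewhere.

1. Screen in liquid using triplicate 200 µl cultures with 10^6 cells per ml and 10^7 virus particles per ml. Follow chlorophyll fluorescence against uninfected controls for 15 days, and read the whole curve for slow lysis or regrowth.
2. Add plates for every weak responder and every strain you would label resistant, since your conclusion depends on those negatives. Use the same lysate, starter cultures, light and temperature.
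3. Embed the cells in medium with 0.15% agarose, spot 3 µl of lysate in duplicate, and score clearing at 7 days.
4. Repeat any disagreement in both formats with tenfold dilutions and a virus-free filtrate control. Discrete plaques indicate propagation, while clearing only in concentrated spots leaves infection unconfirmed. If a higher dose lyses the liquid cultures, try standardising the dose first.
5. Record each assay separately with its dose. Having both does not by itself tell you which reflects productive infection.

Allow about two extra weeks for the check. If the formats agree, proceed with your liquid labels and state the dose. If they disagree reproducibly, test all forty strains both ways and run the gene comparison separately for each assay.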